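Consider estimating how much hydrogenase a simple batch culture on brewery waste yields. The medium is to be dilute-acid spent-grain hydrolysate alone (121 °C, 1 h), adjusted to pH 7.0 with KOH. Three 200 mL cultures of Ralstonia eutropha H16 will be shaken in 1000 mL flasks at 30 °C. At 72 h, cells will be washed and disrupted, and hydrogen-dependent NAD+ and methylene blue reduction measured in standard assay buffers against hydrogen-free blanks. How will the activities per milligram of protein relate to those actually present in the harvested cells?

The hydrolysate determines how much enzyme the cells make, but that is separate from whether the assay measures it faithfully. Wild-type H16 cannot use the main spent-grain sugars, so growth will depend largely on organic acids and amino acids, which may run out well before 72 hours. Any resulting rise or fall in hydrogenase is a real property of the harvested cells.

Carried-over salts, furans or reducing compounds could interfere with the measurement. However, if a pellet retains roughly 0.5 mL of medium, two 20 mL washes dilute it more than a thousandfold, before further dilution in the cuvette. Even 200 mM salt would fall to micromolar levels, and the hydrogen-free blanks account for endogenous reduction. Washing likewise removes dissolved grain protein. Insoluble protein would have to equal the bacterial protein to halve the specific activity, which is unlikely with a hydrolysate clarified after neutralisation.

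Substrate exhaustion or slow activation could also lower the rates. Hydrogen-saturated buffer holds roughly 0.75 mM hydrogen, alongside typically 1 mM NAD+ or 0.2 mM methylene blue. At an illustrative 0.1 to 1 unit per milligram, 20 µg of protein in 1 mL consumes 2 to 20 µM per minute, leaving at least several minutes for measurement. Both uptake hydrogenases tolerate oxygen, so prompt, cold handling should preserve most activity, and any brief activation lag is handled by reading the linear phase.

The measured specific activities should therefore reasonably reflect those present at harvest, expressed as capacity under standard assay conditions, with no large distortion from the medium. NAD+ reduction reports the soluble hydrogenase. Methylene blue reduction reports the membrane-bound enzyme when membranes are assayed, but includes a soluble-enzyme contribution in whole extract, so the two activities should be reported separately and not summed.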